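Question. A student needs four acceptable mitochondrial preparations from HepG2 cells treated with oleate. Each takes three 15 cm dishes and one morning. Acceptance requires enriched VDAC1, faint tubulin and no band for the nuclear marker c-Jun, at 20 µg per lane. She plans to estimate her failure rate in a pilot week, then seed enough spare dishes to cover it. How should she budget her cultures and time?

Model answer. The budget depends on a pass rule that equates one molecule with one source. Markers earn such reputations from limited surveys, and anything else that bears them gets mistaken for the target. For example, a supposedly neuron-specific promoter can also drive expression in sensory hair cells of the gerbil ear, possibly because of high vector dose, while the usual thin sections contain too few hair cells to reveal it.

Her target is stray nuclear material, and the other bearer is the very organelle she is purifying. The pilot would exaggerate her failure rate and might reject every preparation. Spare dishes would only produce more of the same band.

She should change the rule before estimating anything. In HepG2 cells, c-Jun and Jun-D localize to mitochondria and appear in fractions without detectable histone H3, so neither establishes nuclear contamination. There is no known baseline to subtract. Her pilot should keep the VDAC1 and tubulin criteria, but require H3 to be strong in nuclei and absent or barely visible in mitochondria after long exposure. She should clear nuclei at 720 × g for 7 minutes, spin the upper 70% of the supernatant at 10,000 × g for 12 minutes, and budget spare dishes and mornings from failures under this revised rule.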